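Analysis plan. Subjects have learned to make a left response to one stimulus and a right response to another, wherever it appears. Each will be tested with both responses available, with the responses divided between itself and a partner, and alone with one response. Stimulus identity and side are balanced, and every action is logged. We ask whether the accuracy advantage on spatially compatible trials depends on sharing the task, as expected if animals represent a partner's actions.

We will first establish whether each animal, working alone, holds back when the stimulus calls for the unavailable response. For every subject and condition, we will tabulate absolute accuracy and response rates to its own stimulus (H) and the other stimulus (F). Accuracy equals (H + 1 − F)/2. Two-choice training can leave both rates near one, which fixes compatible and incompatible accuracy at 50%. Comparing conditions directly would then make the effect look social by arithmetic alone.

Such animals will receive go/no-go training with central stimuli, beginning with forced-correct trials and rewarding both correct responding and correct withholding. Waits will grow from about one second to the full window, advancing after two consecutive 40-trial blocks at 80% correct.

We will then collect all conditions, confirm that H clearly exceeds F, and test compatibility by condition in a binomial mixed model. A solo effect will show that a partner is unnecessary. Because findings differ among laboratories, we will test for that effect without presuming it. If withholding fails and retesting is impossible, we will report that co-representation cannot be established.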